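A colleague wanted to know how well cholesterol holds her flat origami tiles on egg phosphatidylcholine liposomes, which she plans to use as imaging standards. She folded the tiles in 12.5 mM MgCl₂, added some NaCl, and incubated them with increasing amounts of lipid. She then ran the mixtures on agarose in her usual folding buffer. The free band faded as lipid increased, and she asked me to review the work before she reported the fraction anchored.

Magnesium bridges DNA to zwitterionic lipids, so a fading band can overstate anchoring. Her added sodium disperses in the wells, where magnesium could restore adsorption. She should remove magnesium from the sample, vesicles, gel and running buffer. That means putting tiles and liposomes in 50 mM HEPES, 500 mM NaCl, pH 7.6, which can preserve folding, and running an ice-cooled gel in plain 0.5× TAE. Results vary between laboratories, so she should confirm folding by microscopy and check that cholesterol-free tiles stay unshifted at her highest lipid concentration.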